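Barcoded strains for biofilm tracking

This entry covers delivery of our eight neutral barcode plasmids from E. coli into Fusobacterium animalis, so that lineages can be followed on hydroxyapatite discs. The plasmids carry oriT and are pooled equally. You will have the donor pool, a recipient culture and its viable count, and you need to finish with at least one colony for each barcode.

1. Harvest over four billion recipients. Eight barcodes need about 41 independent transconjugants, and untreated efficiency is only 10^-8 to 10^-7.
2. Give the recipients 15 minutes in 12% (vol/vol) ethanol. This can improve transfer about fourfold, while 42°C heat shock may add nothing.
3. Wash before mixing, to keep ethanol away from the donor.
4. Mate anaerobically at 37°C for 18 to 20 hours, then select and genotype to confirm coverage.
5. Compare survival and total colonies with untreated replicates, because the dose is poorly validated across strains. Shorten exposure if survival is low.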